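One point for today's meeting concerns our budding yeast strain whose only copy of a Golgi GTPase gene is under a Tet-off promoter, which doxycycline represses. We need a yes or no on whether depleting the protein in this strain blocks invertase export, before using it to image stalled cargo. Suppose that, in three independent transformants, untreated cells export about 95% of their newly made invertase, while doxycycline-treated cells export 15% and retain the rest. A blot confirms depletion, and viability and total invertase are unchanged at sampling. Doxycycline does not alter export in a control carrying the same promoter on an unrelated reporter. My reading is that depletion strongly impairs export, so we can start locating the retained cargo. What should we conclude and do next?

Export falls from 95% to 15%, so the retained share rises from 5% to 85%, about seventeenfold. A change that large in three independent transformants is very unlikely to be assay scatter or a peculiarity of one clone.

The usual weakness of promoter shutoff is lag. A stable protein disappears mainly by dilution, and at roughly 90 minutes per doubling, a twentyfold reduction takes six or seven hours. That could hide a phenotype, but the blot confirms depletion and the phenotype is present. The same delay could allow general deterioration, yet viability and total invertase are unchanged. Export is also expressed as a fraction of newly made enzyme, so weaker synthesis would not readily explain it. Lysis would release internal invertase and make export look higher, which is the wrong direction.

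Doxycycline itself, or its action on the Tet regulator, might disturb secretion. The strain carrying the same promoter on an unrelated reporter tests this and exports normally. Abnormal GTPase expression from the replacement promoter might also compromise the starting strain, but 95% export without the drug shows that the pathway works well.

Invertase normally reaches the cell surface within minutes, so the remaining 15% could reflect residual GTPase, a minority of incompletely depleted cells, or slow continued transport. The data do not distinguish a severe delay from a complete stop in most cells. Either leaves most of the new cargo inside at sampling, which is what imaging requires. Likewise, the GTPase could act directly in forward transport or indirectly by maintaining Golgi function. That matters for a later mechanistic claim, but it does not change whether depletion impairs export in this strain. The site of retention remains open, and finding it is the purpose of the next experiment.

The answer for the meeting is yes, with high confidence: depletion strongly impairs invertase export. None of the alternatives warrants a further control. Work should proceed to locating the retained cargo, using the doxycycline treatment and sampling time that produced this result.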